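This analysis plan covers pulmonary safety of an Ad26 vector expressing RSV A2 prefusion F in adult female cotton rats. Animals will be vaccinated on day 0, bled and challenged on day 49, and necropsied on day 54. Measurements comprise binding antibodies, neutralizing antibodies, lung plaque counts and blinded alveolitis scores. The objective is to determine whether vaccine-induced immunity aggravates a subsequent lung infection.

The primary population will be seropositive animals with culturable lung virus. To populate it, most animals will receive 2×10⁵ to 6×10⁵ particles, piloted for roughly three quarters seroconversion, followed by 10⁵ pfu of RSV B Wash 18537. Both choices are necessary, because higher doses cross-protect and nearly all responders resist A2. A tenfold A2 inoculum will not be used, since it tends to add alveolitis without adding breakthrough. This population will be compared separately with mock, prior-infection and formalin-inactivated controls, provided the last shows significantly more alveolitis than both others.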